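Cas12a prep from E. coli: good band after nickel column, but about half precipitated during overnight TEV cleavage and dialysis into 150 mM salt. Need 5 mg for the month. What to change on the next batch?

Low salt is the likeliest cause. Cleave and dialyse at 4 °C in 20 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM TCEP. TEV still works there, though you may need more. Keep the protein near 1 to 2 mg/mL, diluting promptly after elution.

If it still clouds, compare small aliquots with and without TEV. Precipitation only with TEV suggests the tag was keeping it soluble, so cleave more dilute or leave it on. If both precipitate, desalt straight after elution to remove imidazole and leached nickel.

Lower the salt to about 250 mM only just before heparin, or go directly to gel filtration in high salt. Meanwhile, spin down this batch and assay the supernatant, which may cover much of your 5 mg. Freeze it in single-use aliquots.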